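A long segment of rat lymph vessel that keeps contracting despite imposed flow is easily misread as damaged, since the same pressure gradient slows short segments. Yet it can be perfectly healthy. Its higher resistance probably leaves too little shear to trigger relaxation. A stimulus sufficient for one preparation can fall below another's threshold.

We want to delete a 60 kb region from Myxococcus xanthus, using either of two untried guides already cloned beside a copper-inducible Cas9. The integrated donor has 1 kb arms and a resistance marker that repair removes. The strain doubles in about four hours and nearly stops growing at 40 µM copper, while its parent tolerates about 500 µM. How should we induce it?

The customary choice, two days at 25 µM, would apply a stimulus suited to strong responders to candidates that may need more. A weak guide would then be in the position of the long vessel, with Cas9 probably lacking as shear is there. We might find no deletions and rebuild constructs that could have worked.

The vessel cannot tell us how to increase an input that is toxic. That depends on a particular fact about these bacteria: the concentration that stops continuous growth can be exceeded severalfold for one generation, and cells still recover.

Grow the strain with selection and without inducer for about 48 hours at 30 °C. Wash, drop selection for the donor marker, and give 200 µM copper for four hours. Plate in soft agar without inducer for five to seven days, then screen about 300 colonies for marker loss and confirm by PCR and sequencing. These settings are not proven optima, but give both guides such a pulse before rejecting either.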